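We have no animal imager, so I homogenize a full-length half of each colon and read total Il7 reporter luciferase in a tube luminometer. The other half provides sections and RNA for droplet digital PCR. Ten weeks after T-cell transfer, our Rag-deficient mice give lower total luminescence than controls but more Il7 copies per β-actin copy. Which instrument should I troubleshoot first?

Both may be working. Your luminometer sums over all producers, whereas dividing by β-actin largely cancels epithelial loss, even with digital counting. T cells use up IL-7, which shrinks the overgrown epithelium and seems to lift receptor-mediated repression of Il7. Fewer cells can thus each express more.

Before servicing anything, estimate total epithelial cells from your sections and colon dimensions. Divide the luminescence fold change by the cell-number fold change. A result above one fits your PCR. Do check this, because other groups' findings vary.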